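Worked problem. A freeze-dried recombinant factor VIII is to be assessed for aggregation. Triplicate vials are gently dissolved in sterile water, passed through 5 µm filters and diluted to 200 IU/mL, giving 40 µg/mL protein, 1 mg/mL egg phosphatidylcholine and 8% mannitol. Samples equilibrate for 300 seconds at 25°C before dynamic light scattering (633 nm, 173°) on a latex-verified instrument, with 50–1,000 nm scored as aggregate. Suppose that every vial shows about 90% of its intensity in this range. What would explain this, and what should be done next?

Scoring 50–1,000 nm as aggregate works for solutions in which protein is the only substantial source of large particles, so you need to ask whether this formulation meets that condition. Dissolved mannitol is far too small to appear there. It raises viscosity by roughly a quarter, which would inflate uncorrected diameters by the same proportion, but could not move a monomer of roughly 10–15 nm into your window.

Egg phosphatidylcholine matters much more. It is practically insoluble as single molecules and forms vesicles on rehydration, typically tens to hundreds of nanometres across or larger. These pass a 5 µm filter and survive dilution. You have 25 times more lipid than protein by mass, and each vesicle scatters vastly more than a factor VIII molecule. The lipid could therefore supply 90% of the intensity even if all the protein were monomeric. Factor VIII can also associate with membranes, although weakly without phosphatidylserine, and any bound protein would move with the vesicles. The latex check verifies sizing but says nothing about particle identity.

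The likeliest explanation is phospholipid vesicles, so you should not report 90% aggregation. Run a protein-free placebo that has been freeze-dried, reconstituted, filtered and diluted identically, and expect a similar peak. That would not exclude real aggregates hidden beneath it, and the distributions cannot simply be subtracted. Assess those by size-exclusion chromatography or field-flow fractionation with tryptophan fluorescence or immunodetection, including placebo spiked with monomeric factor VIII to distinguish vesicle binding from aggregation.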